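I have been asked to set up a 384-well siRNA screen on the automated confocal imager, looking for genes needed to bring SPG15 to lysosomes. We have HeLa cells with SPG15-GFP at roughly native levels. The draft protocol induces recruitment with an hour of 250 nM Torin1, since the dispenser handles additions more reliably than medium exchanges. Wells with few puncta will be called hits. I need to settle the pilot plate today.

First I should work out where the induction step leaves mTORC1. Starvation shifts the Rags to their inactive state, and the kinase leaves the lysosome. With Torin1 in full medium, the Rags should remain active and the inhibited kinase gets stuck there, perhaps keeping SPG15 out. In HeLa cells, that hour strips away even the resting SPG15 puncta. My control wells would therefore look like hits, with almost nothing left for an siRNA to remove.

So I need the medium exchange after all. The pilot will compare an hour of vehicle, starvation, Torin1 and 200 ng/ml rapamycin, with 100 nM wortmannin marking the floor. I'll amplify the GFP with an antibody and stain mTOR and LAMP1. Phospho-S6K won't settle anything, since starvation and both mTOR inhibitors lower it.

I'll count puncta at one threshold, keep cells with none, and divide each mean by that replicate's vehicle mean. I expect starvation above one and both mTOR inhibitors below one. Competition remains a hypothesis, and the pilot must supply the effect sizes.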